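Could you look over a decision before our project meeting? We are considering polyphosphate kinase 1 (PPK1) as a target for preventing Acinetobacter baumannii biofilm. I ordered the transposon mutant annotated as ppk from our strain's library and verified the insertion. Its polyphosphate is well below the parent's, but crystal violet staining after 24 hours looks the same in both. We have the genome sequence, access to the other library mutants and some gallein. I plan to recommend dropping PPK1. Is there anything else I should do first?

Dropping PPK1 now could discard a useful target. Your mutant shows that one gene supplies much of the polyphosphate, but a paralog supplying very little may control biofilm. A. baumannii has two PPK1s. Losing PPK1B lowers polyphosphate and spares biofilm, whereas losing PPK1A reduces biofilm with little change in polyphosphate. An inhibitor of both could work where your knockout failed.

1. Search your genome by protein similarity, since annotations can miss copies. Establish which copy your mutant lacks, and list other families making polyphosphate, including PPK2.

2. Measure polyphosphate and biofilm separately in a mutant of each paralog. Above all, keep mutants with normal polyphosphate, because neither product level nor enzyme activity identifies the relevant copy. If no single mutant affects biofilm, test a combined mutant.

3. Use translucent phase variants throughout, with matched passage histories. Compare fresh and passaged cultures, since passage can alter biofilm.

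4. Give the parent and every mutant either vehicle or an inhibitor verified against each purified isoform. Gallein inhibits both PPK1s and PPK2. Include 100 micromolar in dose-response and growth curves, then choose a dose that spares growth.

5. Fit a two-way ANOVA, biofilm = genotype + treatment + genotype × treatment, with Tukey comparisons. The relevant mutant should resemble the treated parent and fall no further when treated. Check that the assay could still detect a further fall. A mutant that still responds points to another target, possibly the remaining paralog.

6. Confirm the assignment by complementation or an independent allele. Report it per isoform and endpoint, and reject the family only after covering every copy.

This division of roles rests on transposon mutants of one strain, its mechanism is unknown, and other labs' results are mixed. Use these comparisons to check it in your strain. Efficacy on medical devices would need separate testing.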